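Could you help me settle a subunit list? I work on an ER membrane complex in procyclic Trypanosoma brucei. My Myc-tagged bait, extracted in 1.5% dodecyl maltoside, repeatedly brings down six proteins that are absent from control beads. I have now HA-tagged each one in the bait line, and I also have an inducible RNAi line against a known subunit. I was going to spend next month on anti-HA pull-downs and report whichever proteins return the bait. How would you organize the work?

Requiring each protein to return the bait is customary, but it could cost you most of your real subunits, which may co-precipitate only one way. I would proceed like this.

Begin with native gels of mildly solubilized membranes, looking for HA signals level with a sharp Myc band. Give each antibody a lane of cells lacking its tag. In procyclics, anti-HA can light up a band around 720 kDa by itself, making all six look convincing.

Wherever a signal is missing, dilute your detergent stepwise to below 0.08%, probing for both proteins. Your 1.5% might strip a subunit and leave the rest assembled. Try the other terminus only if dilution fails.

Next, do controlled IPs both ways. Load 1% of input, 3–10% of eluate for the captured protein, and the remainder for its partner.

List candidates with repeatable co-migration and specific recovery either way. Those that only co-precipitate after titration are associated. Use your RNAi on doubtful ones, following them on native and denaturing blots.

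Labs report mixed results, so see how your known subunit fares too.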